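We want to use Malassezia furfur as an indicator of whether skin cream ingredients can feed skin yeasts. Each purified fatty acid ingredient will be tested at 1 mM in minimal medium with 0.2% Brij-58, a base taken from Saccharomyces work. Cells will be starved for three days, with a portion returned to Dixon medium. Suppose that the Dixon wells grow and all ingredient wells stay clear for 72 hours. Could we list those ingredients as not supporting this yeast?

Best answer: Most readers will ask whether the inoculum was dead, which growth in Dixon would rule out. Notice, though, that your positive control bypasses the system used to deliver the test substances, and that this system comes from another organism. A screen can only clear a substance if a known positive, supplied in the same way, would have registered. Otherwise an assay incapable of responding makes everything look reassuring.

Your ingredients all go in with Brij-58, while Dixon brings its own lipids. Clear wells could thus lead you to list excellent nutrients as ones the yeast cannot use.

In fact, even oleic and palmitic acids would pass your screen. At 1 mM, neither supports starved M. furfur in Brij-58 at anything from 0.001% to 1%, although that detergent works for Saccharomyces synthase mutants. The cause has not been identified. The same acids give efficient growth in 1% Tergitol NP-40, which is not itself a food for the cells.

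Rebuild the screen in that carrier, using warmed, filtered stocks of 10 mM ingredient in 10% Tergitol, diluted tenfold. Subtract a cell-free blank for each, and inspect wells under the microscope, since long saturated chains can aggregate. Put palmitic acid, oleic acid and Tergitol alone on every plate. Report a negative, for that free acid and that strain, only when both known nutrients give growth and the detergent alone gives none.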